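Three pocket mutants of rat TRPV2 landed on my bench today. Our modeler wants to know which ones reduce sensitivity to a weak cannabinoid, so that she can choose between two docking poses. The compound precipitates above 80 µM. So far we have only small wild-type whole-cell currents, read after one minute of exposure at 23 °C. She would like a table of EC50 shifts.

Those shifts are interpretable only if the currents have settled. Otherwise, a mutant that merely opens more slowly could look less sensitive and send her toward the wrong pose. Sensitizing with heat solves the amplitude problem, yet back at 23 °C the response may remain far too slow.

So each cell, one per coverslip and in calcium-free solutions, gets a single drug-free ramp to roughly 60 °C, followed by the entire dose series at a steady 42 °C. I'll try 10, 25, 50 and 80 µM, advancing only when the trace flattens. After subtracting the primed warm baseline, I'll fit the Hill equation at each voltage and divide mutant EC50 by wild-type EC50.

First, though, I must check every construct's heat threshold and standing current at 42 °C, because mutations can change both. The procedure has little testing behind it, so heated vehicle and untransfected controls come along too. Any curve still steep at 80 µM goes into the table as unresolved. The others give apparent shifts for primed, warm channels, which could reflect gating as well as binding.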